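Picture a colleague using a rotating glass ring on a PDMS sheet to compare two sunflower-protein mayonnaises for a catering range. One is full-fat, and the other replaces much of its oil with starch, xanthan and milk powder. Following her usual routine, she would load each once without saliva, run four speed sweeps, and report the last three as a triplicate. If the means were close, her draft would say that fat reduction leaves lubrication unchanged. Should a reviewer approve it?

The draft would not support that conclusion. Her triplicate is one loading measured at three points in its history, so it contains no independent replication.

She may also have removed the clearest difference. In this kind of mayonnaise on a glass ball and PDMS pins, friction can decline with successive sweeps, proportionally more in the reduced-fat product. Excluding the first can nearly abolish the full-fat advantage. Her ring carries the same risk, though the size there needs checking. Simply adding the first sweep to the mean would still dilute any such gap.

A practical starting protocol, which may need adjusting for the ring, is as follows.

1. Make three batches of each mayonnaise. Give each batch a new PDMS sheet and four fresh loadings.
2. Work at 37 °C. The ball-and-pin settings are 1 g of sample and 1 N, so adapt these if necessary and then hold them fixed.
3. After a 5 min rest, ramp logarithmically from 10⁻⁶ to 10³ mm/s, or over as much of that range as the rig allows. Run the rest and ramp three times per loading, and retain every curve.
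4. Wash the holder and contact surfaces with water and ethanol between loadings, then dry them.
5. At every speed, average across loadings within each sweep number, and compare the products sweep by sweep. Check individual curves above about 500 mm/s, where later sweeps can swing sharply.
6. Plot the results by sweep number and loading order, watching for a shifting gap or reversed ranking.

A drop limited to a new sheet's first loading suggests conditioning, and preconditioning is the first thing to try. Agreement within replicate scatter for both products permits averaging, with each loading counted once. A drop on every loading argues against permanent wear, although it cannot separate sample breakdown from a removable film. In that event, she should report each sweep, including the first. Hold the draft until she has made these comparisons.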